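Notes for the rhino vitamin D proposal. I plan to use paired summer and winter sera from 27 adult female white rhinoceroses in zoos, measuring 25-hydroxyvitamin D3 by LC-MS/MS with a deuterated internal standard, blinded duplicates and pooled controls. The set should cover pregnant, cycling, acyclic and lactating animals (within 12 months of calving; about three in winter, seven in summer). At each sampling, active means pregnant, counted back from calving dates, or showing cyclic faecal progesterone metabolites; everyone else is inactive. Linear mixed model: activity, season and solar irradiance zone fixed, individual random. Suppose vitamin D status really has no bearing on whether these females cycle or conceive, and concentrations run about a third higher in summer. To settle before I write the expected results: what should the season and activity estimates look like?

Serum 25-hydroxyvitamin D3 is a slowly turning over pool that reflects weeks of sunlight and dietary supply. The model estimates activity after allowing for season and zone, so having more inactive, lactating females in summer will not itself produce an activity effect.

Could lactation pull the inactive mean down? Calcium demand can increase conversion to 1,25-dihydroxyvitamin D, but that hormone circulates at roughly a hundredth to a thousandth of the precursor's level, and milk exports little vitamin D. Lactating females also supply only about 10 of 54 samples. Even if they ran 10% low and made up a third of the inactive group, its mean would shift by only about 3%, well below what 27 animals are likely to resolve.

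I expect a positive season estimate, with a summer-to-winter ratio near 1.33 (about 0.29 on the natural log scale). The activity estimate should be near zero, an active-to-inactive ratio near 1, with a confidence interval that will most likely include no difference.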